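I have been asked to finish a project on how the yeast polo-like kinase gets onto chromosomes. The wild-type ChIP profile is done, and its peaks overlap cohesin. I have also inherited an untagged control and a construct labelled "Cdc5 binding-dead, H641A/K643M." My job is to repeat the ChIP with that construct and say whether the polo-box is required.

Both substitutions in that construct hit phosphate contacts, leaving the peptide-binding cleft intact. "Binding-dead" describes its behavior in vitro. At cohesin sites I should expect roughly half to two-thirds of normal signal, which could trick me into calling docking partly dispensable.

So I need a cleft allele first. I will make W517F/V518A/L530A, with W517F/H641A/K643M as an alternative. Cells cannot grow on the former alone, so my tagged, native-promoter version goes beside a repressible wild-type gene. I will shut that gene off for about 30 minutes during G1 arrest and keep it off through release into a G2/M block.

My primers should cover several arm sites, since centromeres carry little Cdc5 for their cohesin. For each, I want (mutant − untagged)/(wild type − untagged), all as ChIP/input.

If the signal disappears, could I simply have damaged the protein? I will compare levels by blot, then check whether grouped alanine substitutions in Scc1, reaching beyond its Cdk sites, displace normal Cdc5 without displacing cohesin. The inherited tube gets relabelled "partial loss of function."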